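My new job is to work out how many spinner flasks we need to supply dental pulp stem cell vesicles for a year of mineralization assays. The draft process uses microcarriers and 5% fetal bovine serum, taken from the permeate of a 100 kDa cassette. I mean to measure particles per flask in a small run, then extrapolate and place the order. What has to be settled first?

The serum comes first, or I risk sizing everything around stunted cultures. That cassette removes most serum protein, and adipose stem cells grow poorly on the permeate. Polyethylene glycol (PEG) clears particles similarly while preserving their growth, and may suit pulp cells too. I will bring serum to 10% PEG 6000, leave it overnight at 4°C, spin at 1,500 × g for 30 minutes and use the sterile-filtered supernatant at 5%. If cell counts match those in untreated serum and PEG alone leaves mineralization unchanged, I will size the order on that medium. If not, I will size it on diluted, ultracentrifuged serum.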